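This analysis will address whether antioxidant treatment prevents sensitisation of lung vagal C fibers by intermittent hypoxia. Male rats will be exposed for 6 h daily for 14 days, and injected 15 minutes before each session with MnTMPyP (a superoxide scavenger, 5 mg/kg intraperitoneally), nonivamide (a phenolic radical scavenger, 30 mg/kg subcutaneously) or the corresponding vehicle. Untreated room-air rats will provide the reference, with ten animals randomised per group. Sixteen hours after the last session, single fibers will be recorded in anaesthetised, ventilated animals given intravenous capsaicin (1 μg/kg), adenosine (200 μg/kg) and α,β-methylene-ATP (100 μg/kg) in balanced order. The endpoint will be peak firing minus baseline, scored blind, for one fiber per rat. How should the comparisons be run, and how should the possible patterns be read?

The endpoint reflects both sensitisation and the basic ability of a C fiber to respond. Anything that disables the fiber will therefore resemble protection.

Nonivamide is a phenol, but it is also a close capsaicin analogue and potent TRPV1 agonist. Fourteen doses of 30 mg/kg total 420 mg/kg, well into the range at which systemic capsaicinoids cause lasting desensitisation of these afferents. Sixteen hours will not reverse that. Capsaicin responses should collapse, and adenosine and ATP-analogue responses may also fall as terminals lose function. This would happen even if radicals played no part. Selecting fibers that still respond would bias the sample towards survivors, and the initial injections would cause pain and marked cardiorespiratory reflexes.

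MnTMPyP might also depress firing independently of hypoxia, but it has no comparable action on these terminals. Substantial suppression sixteen hours after the last session is much less likely, and a treated room-air group would check it.

For each stimulant, each hypoxia-vehicle group should first be compared with room air to establish sensitisation, and each drug then with its own vehicle. MnTMPyP responses near room-air values would support superoxide-dependent sensitisation, intermediate values partial prevention, and unchanged values no protection at this dose. Nonivamide will probably give responses below the room-air reference, or few identifiable fibers, and even normal-looking values could not be read as antioxidant protection. It should be replaced with a non-vanilloid antioxidant such as N-acetylcysteine, ideally with drug and vehicle groups in both atmospheres so that prevention is tested as a drug-by-hypoxia interaction.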